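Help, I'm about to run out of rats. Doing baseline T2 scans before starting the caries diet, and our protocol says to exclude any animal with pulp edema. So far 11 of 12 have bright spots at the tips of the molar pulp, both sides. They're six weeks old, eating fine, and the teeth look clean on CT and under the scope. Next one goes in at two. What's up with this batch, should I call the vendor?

Don't call the vendor, and keep your two o'clock scan. Assuming you mean the pulp horns under the cusps, this is almost certainly normal. In young rats, sound horns are routinely bright on T2 without any inflammation, possibly as a response to cusp wear. Symmetrical spots in clean teeth fit that far better than pulpitis.

To check, put a CT you already have beside its T2. The spots should stay within the horns across adjacent slices. If you meant the root tips, look for intact surrounding bone and any apices still open, since developing tissue there can also be bright. Look at the twelfth rat too, as its slices may simply have missed the tips.

Hold off on exclusions, and ask your PI to document a definition of edema that exempts normal horns, such as brightness spreading further through the coronal pulp than in sound teeth of the same age. Apply it to all twelve before starting the diet. A one-sided spot with bone loss or a damaged crown would still deserve exclusion.

Keep these baselines so you don't later mistake the same spots for disease. Early pulpitis can look just like a normal bright horn, so you'll need histology if that's your endpoint. If doubt remains, rescan a couple on normal chow in about four weeks, when the brightness should still be confined to the horns.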